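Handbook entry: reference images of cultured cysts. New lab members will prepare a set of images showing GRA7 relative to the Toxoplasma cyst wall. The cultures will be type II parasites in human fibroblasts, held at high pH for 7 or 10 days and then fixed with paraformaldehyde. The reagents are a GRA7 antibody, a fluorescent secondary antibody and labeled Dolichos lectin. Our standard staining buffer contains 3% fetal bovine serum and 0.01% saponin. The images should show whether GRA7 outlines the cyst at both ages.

Use the standard buffer throughout. Prolonged saponin is a concern when staining GRA5 in mature cysts, where it erases the peripheral signal and imitates relocalization. That target calls for one 10-minute exposure followed by detergent-free solutions. Here the target is GRA7, which keeps its peripheral staining in continuous 0.01% saponin at days 7 to 10.

1. Rinse the coverslips and fix them in 4% paraformaldehyde for 10 minutes. Keep the timing consistent so that fixation does not differ between ages.

2. Quench with 0.1 M glycine and rinse. This neutralizes leftover aldehyde that would otherwise react with the staining reagents.

3. Incubate in the standard buffer for 30 minutes at room temperature. The serum reduces nonspecific binding while the saponin gives the reagents access.

4. Apply the GRA7 antibody at its established dilution in the same buffer. Leave it off one spare coverslip, which will reveal any background from the secondary antibody.

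5. Wash several times in the same buffer to clear unbound antibody. There is no need to withdraw the saponin for this protein at these ages.

6. Add the secondary antibody and the lectin, again in standard buffer, and protect the coverslips from light. The lectin marks the wall, providing an independent outline against which to place GRA7.

7. Wash, rinse in phosphate-buffered saline and mount. Keep the monolayer wet during these transfers, since drying distorts cells and raises background.

8. Select cysts in the lectin channel, so that GRA7 brightness does not bias the choice. Focus through the middle of each cyst, where the edge is easiest to distinguish from the interior.

9. Image both ages with the same unsaturated settings, and record whether GRA7 follows the outline.

No additional permeabilization series is required. Take the reference images directly from these routinely stained coverslips.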